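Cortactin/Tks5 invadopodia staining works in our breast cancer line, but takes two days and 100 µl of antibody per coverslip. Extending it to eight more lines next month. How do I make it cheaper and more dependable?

I'd cut the antibody volume first. Invert each 12 mm coverslip onto a 25 µl drop on Parafilm in a humid box, which saves 75% straight away. Then try twofold and fourfold further dilutions on your current line, comparing overnight incubation with 1 to 2 hours at room temperature.

If the short incubation holds up, everything fits into one day:

- Fix in 4% PFA for 15 minutes, permeabilise in 0.1% Triton for 5, and block in 3% BSA for 30.
- Apply both primaries together, provided the hosts differ.
- Add cross-adsorbed secondaries, phalloidin and DAPI for 45 minutes, washing three times after each antibody step.

For dependability across the panel:

- Include your working line and a secondary-only coverslip in every batch.
- Reserve one lot of each antibody, and keep imaging settings fixed.
- Aim for 50 to 70% confluence, since crowding affects invadopodia.
- Pilot each line on fluorescent gelatin at about 4 and 16 hours. Some will make few invadopodia, and degradation beneath the puncta confirms the real ones.

If you have an inverted microscope and expect many repeats, glass-bottom 96-well plates take about 40 µl per well and save much handling. With coverslips, pipette PBS under the edge to float them off the Parafilm without shearing the cells.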